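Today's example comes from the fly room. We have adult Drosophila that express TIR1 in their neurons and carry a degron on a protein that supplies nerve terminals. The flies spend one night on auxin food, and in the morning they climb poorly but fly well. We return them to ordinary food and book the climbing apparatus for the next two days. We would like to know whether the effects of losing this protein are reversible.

Book the flight test too. Behaviours can outlive a protein by many hours, each by a different margin, and the protein may stay scarce long after the food changes. Flight could therefore fail while climbing improves.

You cannot borrow these delays from other animals, so first keep flies of this age on auxin and time each behaviour's decline. Then measure how long protein stays low, counting the night's exposure and the days afterwards. Any behaviour with a shorter delay is at risk. Test both against age-matched controls at transfer and on both following days.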